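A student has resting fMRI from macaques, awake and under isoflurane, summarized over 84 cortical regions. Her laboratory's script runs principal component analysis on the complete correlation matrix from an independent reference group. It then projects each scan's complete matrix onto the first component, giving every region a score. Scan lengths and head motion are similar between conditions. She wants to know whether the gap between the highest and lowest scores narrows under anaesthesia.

**1. Most people would first compare each animal's awake and anaesthetized ranges. How is that done?**

Subtract the lowest regional score from the highest in each scan, then average within animal and condition. Take each animal's anaesthetized value minus its awake value, and test those paired differences against zero.

**2. When can such a comparison miss a contraction, and does that concern apply here?**

The concern arises when diffusion map embedding of a coarse atlas keeps only the strongest 10% of each row and uses normalized angle similarity. Discarding weaker connections and compressing similarities may hide differences between states, so such analyses warrant planned runs with a cosine kernel and 50–90% density. Her script, however, projects complete matrices linearly onto one fixed axis. It discards no connections and applies no similarity kernel, so neither suspect step is present.

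**3. How should she proceed?**

She should use the script as it stands and make the ordinary paired comparison, reporting the mean difference, its confidence interval and a standardized effect size. A reliably smaller range indicates contraction along the reference axis.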